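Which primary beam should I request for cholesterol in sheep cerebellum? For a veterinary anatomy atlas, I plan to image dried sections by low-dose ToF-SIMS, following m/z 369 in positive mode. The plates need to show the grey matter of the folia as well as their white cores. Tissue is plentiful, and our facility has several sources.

Most people would try Ar/CO2 clusters first, because they cause little fragmentation. In dried mouse brain under your conditions, however, 70 keV Ar/CO2 leaves cerebellar grey matter almost dark and returns fewer m/z 369 counts than the more destructive 40 keV C60. Your atlas could end up suggesting that only the white cores contain cholesterol. C60 can lose grey matter as well, with outcomes varying from lab to lab.

Request water clusters, which bring out cholesterol in both compartments. Ask for 70 keV, CO2 doping, roughly 20,000 molecules per cluster and around 1e12 ions/cm².

Since that ranking comes from mouse, check it on a sheep section you can spare. Have the operator image fresh, side-by-side fields of cortex with water and with the facility's everyday beam, at one dose and in positive mode. If water's advantage is much bigger than the spread among fields, the everyday beam is under-reporting grey-matter cholesterol. Put both the water beam and that short comparison on your request form.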